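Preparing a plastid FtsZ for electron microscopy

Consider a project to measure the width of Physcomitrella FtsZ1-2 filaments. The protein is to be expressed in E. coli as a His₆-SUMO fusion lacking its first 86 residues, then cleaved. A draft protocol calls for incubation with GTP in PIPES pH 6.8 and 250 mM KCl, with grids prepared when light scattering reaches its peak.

The draft would put precipitate on the grids. Bacterially produced Physcomitrella FtsZ1-2, like FtsZ2-1, aggregates at neutral pH or below and at elevated salt. Since aggregates scatter strongly, a high reading gives no assurance that filaments are present.

Solubility must be protected from the start of purification. Carry out nickel capture and cleavage in 50 mM glycine pH 9.5, 150 mM KCl, 1 mM MgCl₂ and 5% glycerol, supplying 0.5 mM GDP as a stabilizer during cleavage. Use KOH for titration because sodium inhibits the protein. For the final buffer, compare this composition with one at pH 10.5 and 50 mM KCl, and retain whichever holds more protein in solution.

Filaments form at 25 °C when 2–5 mM GTP is added to 7.5 µM cleaved protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Scattering at 350 nm rises after a lag. Stain samples after that rise, alongside a control lacking GTP, and measure widths once the filaments prove to be GTP-dependent.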